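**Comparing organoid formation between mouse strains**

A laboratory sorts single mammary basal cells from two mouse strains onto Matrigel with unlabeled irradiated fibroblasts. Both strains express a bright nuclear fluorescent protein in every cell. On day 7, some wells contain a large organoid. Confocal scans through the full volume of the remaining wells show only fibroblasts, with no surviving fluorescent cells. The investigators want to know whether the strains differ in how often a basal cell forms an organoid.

Count the wells with organoids, divide by the wells seeded, and compare the strains in the usual way. Calculate a proportion for each mouse, score without knowing the strain, and report the difference with a confidence interval, treating mice as the biological replicates.

Visual scoring becomes misleading when a population makes living clones that are too small to notice. Mammary luminal progenitors often do this, and roughly half can be overlooked. A difference in clone size then passes for a difference in frequency, and every well, however empty it looks, has to be replated into a colony assay.

Here the scans settle the matter. Any descendant of the sorted cell would be fluorescent, and the wells without organoids contain no such cells in either strain. There are no hidden clones to recover, so replating those wells would add a week and change nothing.

Report the result as organoid-forming frequency, which is what the investigators asked about. Whether the founders were stem cells is a separate question that requires transplantation.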